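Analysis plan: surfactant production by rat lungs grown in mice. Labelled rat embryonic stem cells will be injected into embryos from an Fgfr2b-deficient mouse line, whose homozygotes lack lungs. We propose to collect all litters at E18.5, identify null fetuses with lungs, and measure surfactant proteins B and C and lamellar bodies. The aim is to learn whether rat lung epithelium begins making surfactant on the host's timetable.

The usual design collects everything when surfactant is expected, but this assumes that embryos with rescued lungs live that long. The assumption fails for rat kidneys in Osr1-null mice. Those kidneys require more than about 30–40% rat cells in the tail, and high-contribution chimeras do not outlive E14.5, probably owing to heart defects. A similar loss here could leave us with no lungs to assay, or with an unrepresentative few. The kidney figures cannot be assumed for Fgfr2b, so we will first establish which embryos are available at each age.

1. Collect a few litters at E13.5, when lungs are readily scored, and one or two at E18.5.
2. Enter every conceptus in the record, noting viability and, wherever the tissue permits, host genotype and lung formation.
3. Measure donor contribution by flow cytometry. Sample tail in all embryos, and use non-null chimeras to check how well it reflects contribution to the lung.
4. Plot lung formation against chimerism by genotype and age. Identify the range in which nulls make lungs, and ask whether living E18.5 nulls still occupy it.
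5. Verify that rescued epithelium is rat by species-specific RT-qPCR.

If the late nulls are all weak chimeras without lungs, we will draw no conclusion about the ability of rat cells to make either lungs or surfactant. If rescues occur only in the early litters, we will collect early and try explant culture, reporting the outcome as differentiation in vitro, since it would not establish the timing of surfactant production in a fetus.

The main cohort will be committed to E18.5 surfactant assays only once the pilot has yielded living, rescued nulls at that age.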